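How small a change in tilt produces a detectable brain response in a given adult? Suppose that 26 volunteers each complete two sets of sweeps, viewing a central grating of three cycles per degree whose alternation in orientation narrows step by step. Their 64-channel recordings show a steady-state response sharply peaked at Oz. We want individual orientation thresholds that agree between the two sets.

Write Oz = S + C + e, for response, shared background and independent noise. Let O1, O2, POz and Iz average aS + C + ē, where a is their relative response.

Whole-head referencing retains most of C because distant electrodes lack it. Subtracting the five-site mean instead gives an approximate Laplacian:

0.8 × [(1 − a)S + e − ē].

C vanishes, and 0.8 cancels in z. If a is one half, detection improves once the bracketed noise is below roughly half its former level. Therefore, reference locally when shared noise dominates, and verify that threshold agreement improves.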